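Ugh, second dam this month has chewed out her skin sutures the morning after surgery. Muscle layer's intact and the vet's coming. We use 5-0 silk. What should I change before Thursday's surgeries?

Replace the silk with a buried subcuticular closure in 5-0 or 6-0 absorbable monofilament, such as Monocryl. Silk wicks fluid and irritates skin, and exposed knots give her something to pull.

Go over these with the vet today:

1. Practice burying the knots on a cadaver before Thursday. If you aren't confident, use 7 mm wound clips or interrupted nylon, keeping clear of the nipples and removing them at 7 to 10 days.
2. Check overnight pain relief, since standard buprenorphine given at surgery wears off well before morning. Ask about an extended-release formulation plus local bupivacaine, and whether an NSAID is appropriate at this stage of pregnancy.
3. Bring the edges together without pinching, because swelling tightens stitches overnight. Keep closing the muscle separately.
4. Avoid clipper burn and rinse off residual scrub, as both encourage grooming.

Check Thursday's dams that evening and early Friday, and provide nesting material and softened food on the cage floor. Hunching or squinting points to pain, while puckered, red skin suggests tight stitches.

Until the vet arrives, keep today's dam alone and warm on clean paper bedding, and don't glue the wound shut, as that can trap contamination. If the muscle opens or anything protrudes, cover it with sterile saline-soaked gauze and call it in as an emergency.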